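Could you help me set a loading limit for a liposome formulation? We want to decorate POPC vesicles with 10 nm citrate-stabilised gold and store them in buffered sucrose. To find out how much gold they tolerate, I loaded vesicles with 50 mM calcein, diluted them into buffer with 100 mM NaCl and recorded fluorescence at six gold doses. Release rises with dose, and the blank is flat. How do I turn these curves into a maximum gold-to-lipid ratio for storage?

Repeat the dose series in sucrose before setting a limit. Citrate-stabilised gold can make phosphocholine vesicles leak in 100 mM NaCl while binding them with negligible leakage in low salt. Your blank contains no gold, so it cannot reveal damage that needs both, and your curves could give a needlessly low storage limit.

1. Exchange one calcein-loaded batch into buffered sucrose by size exclusion.
2. Prepare sucrose and NaCl media with the same dilute buffer and pH, each matched to the measured osmolarity of the loading solution.
3. Run every dose and a gold-free blank in both, then lyse with Triton.
4. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), using the blank for that medium.

Take the highest ratio that meets your retention target in sucrose, and confirm it over the intended storage time. Check attachment and vesicle shape by electron microscopy, because gold can deform membranes that remain sealed.

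Keep the saline curves too. If the product will later meet physiological salt, a loading that stores well may leak on use.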